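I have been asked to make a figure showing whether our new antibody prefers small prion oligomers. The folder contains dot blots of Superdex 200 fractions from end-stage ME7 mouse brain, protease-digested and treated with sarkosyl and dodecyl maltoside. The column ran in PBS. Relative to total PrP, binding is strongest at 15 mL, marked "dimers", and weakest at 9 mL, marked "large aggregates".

My figure depends on those labels, and both fractions could contain large particles. Prions apparently adsorb until trailing micelles dislodge them near BSA, where scattering could also just measure micelles. End-stage resistant particles are mostly hundreds of kilodaltons to megadaltons, depending on who measures, though early or in vitro amplified material can be mostly small. Labs disagree, so I must check ours. I'll sediment the load and both fractions on velocity gradients beside monomer and size standards, including a gradient with detergent. Until then, I'll plot binding by elution volume and claim no oligomer preference.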